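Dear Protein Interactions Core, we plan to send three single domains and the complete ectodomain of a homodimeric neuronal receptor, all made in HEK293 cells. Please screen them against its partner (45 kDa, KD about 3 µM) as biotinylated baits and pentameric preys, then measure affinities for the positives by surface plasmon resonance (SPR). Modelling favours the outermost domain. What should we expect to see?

Dear colleague,

Your request makes one assay the gatekeeper for another, using pieces cut from a dimer. Under that arrangement false positives get corrected, while false negatives never get another hearing. Pieces may be vulnerable because they lose their natural pairing or let go during washes, though neither explanation has been demonstrated.

You may get one clean hit. But even if your model is correct, you could see signal from the complete ectodomain alone. The outermost domain would then never be measured, and you might abandon a good model.

A domain that is negative in both plate orientations can bind with approximately intact affinity once immobilised for SPR. There is too little evidence for us to quote odds, or to promise that SPR will recover it, but we recommend running all three regardless.

We would capture each domain and the ectodomain at molar equivalence to 150 response units of tag-only reference. Please send enough monomeric partner for gel filtration on the day and duplicate injections from 0.3 to 30 µM. Look for a saturating curve with a KD near 3 µM from one domain, and flat traces from the others. That would locate the main site whatever the wells show, although it wouldn't prove dimerisation unnecessary. May we amend the order to SPR on every fragment?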